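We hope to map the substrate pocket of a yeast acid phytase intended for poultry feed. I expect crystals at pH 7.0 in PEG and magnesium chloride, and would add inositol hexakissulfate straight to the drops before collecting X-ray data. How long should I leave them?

Settle the pH before the time. With E. coli AppA, this compound inhibits about a hundredfold more weakly in acetate at pH 5.5 than in glycine at pH 3.0, probably explaining its empty sites after routine soaks. Your enzyme may differ, so measure IC50 at pH 7.0 and an acidic candidate, with and without magnesium chloride. Hold substrate constant and match ionic strength between pH values. Then soak and cryoprotect at the most inhibitory pH your crystals survive, starting with 10–25 minutes, strong buffer, nearly saturated ligand and only essential salt.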